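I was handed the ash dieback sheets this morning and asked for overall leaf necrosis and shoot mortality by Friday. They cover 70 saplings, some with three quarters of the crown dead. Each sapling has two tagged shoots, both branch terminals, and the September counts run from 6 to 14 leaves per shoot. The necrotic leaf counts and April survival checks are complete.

I would normally pool the shoots, though that can understate damage when badly affected trees are represented by vigorous collar sprouts. Such shoots, with more than 20 leaves, can stay green and survive on a dying host.

Here, however, every tag is on a branch terminal and no shoot exceeds 14 leaves. Even the worst trees contributed ordinary growth, so I have no vigorous class to separate. I will pool as usual, dividing necrotic leaves by all leaves and dead shoots by all scorable shoots, with intervals that allow for shoots sharing a sapling.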